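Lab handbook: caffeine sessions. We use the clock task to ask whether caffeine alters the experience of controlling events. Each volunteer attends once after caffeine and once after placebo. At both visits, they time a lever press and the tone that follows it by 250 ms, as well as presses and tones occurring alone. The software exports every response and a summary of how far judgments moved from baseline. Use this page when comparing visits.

1. Plan to model trials before interpreting the summary. Wrong-event reports shift each mean by about their rate times the delay, so a rise of four percentage points mimics 10 ms of extra binding per event.

2. Reference responses to the press and retain stragglers, because they help separate the explanations.

3. Fix normal press and tone distributions from that visit's baselines, adding 250 ms for tones, since caffeine might change bias or precision. These form the null.

4. For each person and visit, fit (1 − p)f(requested) + p·f(other), with one p for both judgments, to estimate confusion.

5. Fit causal prior c to represent binding. Simulate press and tone signals A and O, with variances vA and vO. In milliseconds, set D = O − A, V = vA + vO + 100 and q = cL/[cL + (1 − c)/250], where L is the Normal(0, V) density at D. Apply shifts D·vA/V and −D·vO/V, either with probability q or scaled by q.

6. Compare AIC, allowing ties within about 2.5, and simulate recovery, because models can resemble each other.

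7. Report p, model tallies and the caffeine contrast with and without volunteers favoring confusion, so readers can see whether they drive it.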